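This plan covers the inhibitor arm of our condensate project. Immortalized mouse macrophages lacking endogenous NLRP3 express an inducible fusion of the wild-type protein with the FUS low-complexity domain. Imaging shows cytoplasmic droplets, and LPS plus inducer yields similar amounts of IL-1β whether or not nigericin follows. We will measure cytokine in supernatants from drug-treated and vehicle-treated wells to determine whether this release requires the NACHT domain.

Ordinarily MCC950 would settle this, but forced clustering can defeat it even with dosing before expression, probably by loosening the closed NACHT conformation. We will therefore also titrate oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM), CY-09 (1.5–6 µM) and G5 (0.3–1.25 µM), reporting 100 × treated/vehicle at doses that spare a trimerized pyrin domain. Suppression by these drugs, plus loss of activity after Walker A mutation, will indicate NACHT dependence even if MCC950 fails. Because evidence for this resistance is limited, we will test MCC950 in parallel on R258W and nigericin-stimulated wild type.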